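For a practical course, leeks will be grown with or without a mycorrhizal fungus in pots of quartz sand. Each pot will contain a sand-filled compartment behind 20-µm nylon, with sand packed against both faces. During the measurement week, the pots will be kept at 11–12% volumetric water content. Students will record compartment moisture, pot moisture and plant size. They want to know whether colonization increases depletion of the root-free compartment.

**Question 1. When can a root-exclusion mesh distort this comparison?**

It can do so in drying loam, such as repacked, low-organic loam at about 12–14% water. There the mesh impedes flow, and extra depletion with fungi may only restore what undivided soil would allow. That setting calls for calibration cores dried with and without mesh.

**Question 2. Does that concern apply to the leeks?**

No, because these pots contain quartz sand at 11–12% water, which passes water freely across the mesh. The fungus-free compartments are not being kept artificially wet by the nylon, so they provide a fair baseline. Neither a mesh calibration nor a second baseline is needed.

**Question 3. How should the students analyse their readings?**

For each pot, they should multiply the fall in compartment volumetric water content by the compartment volume to obtain net depletion. They should then subtract the control mean from the colonized mean and give a confidence interval, treating pots as replicates. Plant size belongs alongside the result, as larger plants draw more water. They can report that difference directly, with no mesh correction.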